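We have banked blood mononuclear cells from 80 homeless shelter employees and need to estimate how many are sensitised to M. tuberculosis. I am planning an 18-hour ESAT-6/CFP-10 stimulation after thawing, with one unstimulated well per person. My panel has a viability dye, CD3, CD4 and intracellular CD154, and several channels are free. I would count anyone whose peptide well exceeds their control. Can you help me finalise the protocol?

Fill those channels with IFN-γ, TNF and IL-2, and make CD4 cells positive for any of them your primary readout. After this much culture, CD154 has substantial background, and subtraction cannot remove counting error or non-specific activation. Used alone, it might label around half of your release-assay-negative employees as sensitised.

1. Pilot the protocol on local donors with positive and negative interferon-gamma release assays, adding samples from before and after conversion if available. The CD154 evidence is slim and differs among laboratories, so see which markers separate your groups.
2. Inspect every marker's raw unstimulated frequency.
3. Analyse cytokine-positive and total CD4 counts from each pair of wells with MIMOSA, a Bayesian mixture model.
4. Count an employee only when the false discovery rate is 0.01 or lower and the stimulated frequency is at least three times the control.
5. Report CD154-only cells separately as having unconfirmed specificity, since some could be real responses.

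Expect this strict definition to miss weak responders, including perhaps a quarter to a third of recent converters.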